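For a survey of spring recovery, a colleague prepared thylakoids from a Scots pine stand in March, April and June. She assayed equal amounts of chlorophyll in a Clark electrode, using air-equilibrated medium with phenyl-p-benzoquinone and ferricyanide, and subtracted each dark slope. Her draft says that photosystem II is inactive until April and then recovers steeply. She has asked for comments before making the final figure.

The recovery is probably exaggerated. Pine thylakoids consume oxygen in the light despite these acceptors, especially when cold-acclimated, so March production may be masked and even June is underestimated. Dark subtraction cannot fix this. She should repeat every month's assay by bubbling nitrogen through the closed chamber to zero oxygen, adding the sample in darkness, and bubbling back to zero to remove what it brought in. She should then stop the gas, seal without bubbles, illuminate promptly for 60 seconds and compare the early slopes as net rates.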